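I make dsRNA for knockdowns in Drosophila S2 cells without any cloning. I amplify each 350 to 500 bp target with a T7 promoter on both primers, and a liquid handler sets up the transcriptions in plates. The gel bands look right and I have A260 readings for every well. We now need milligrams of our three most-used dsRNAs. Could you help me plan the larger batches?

Your readings come from polymerases travelling toward each other on one DNA molecule, where they probably interfere. Before scaling up, clone two target copies as direct repeats, with back-to-back T7 promoters between them, about 225 bp apart and pointing outward. Expect roughly three- to sevenfold more dsRNA. Put three terminators beyond each copy, linearize in the backbone, transcribe, and treat with DNase and RNase T1 before purifying. Terminators plus trimming leave fewer apparent multimers than run-off transcription. The evidence covers few targets, so first test one against your PCR template.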